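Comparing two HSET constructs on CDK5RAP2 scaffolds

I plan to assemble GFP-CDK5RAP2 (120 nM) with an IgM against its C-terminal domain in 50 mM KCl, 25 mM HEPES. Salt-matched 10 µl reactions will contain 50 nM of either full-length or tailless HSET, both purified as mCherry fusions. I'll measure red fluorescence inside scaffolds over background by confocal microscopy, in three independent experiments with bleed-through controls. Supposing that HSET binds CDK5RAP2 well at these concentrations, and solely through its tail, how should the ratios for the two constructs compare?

I first want to know whether there is enough material to give contrast. Each reaction holds 1.2 pmol of CDK5RAP2 and 0.5 pmol of HSET. If the scaffolds contain very roughly 10–100 µM CDK5RAP2, they occupy at most about 0.1–1% of the volume. Capturing just a tenth of the HSET would then give around tenfold enrichment or more, before optical blurring. Even if the IgM obscures some sites, saturation would leave the scaffolds bright, and depleting free HSET would only raise the ratio. Binding at 50 nM should develop over seconds to minutes.

Could mCherry itself accumulate in the scaffolds? It is monomeric and generally not very sticky, and both constructs carry it at the same concentration. To hide the difference, tag binding would have to rival the good tail-mediated binding being assumed, which is unlikely. Weak partitioning could lift both ratios a little, but the tailless construct already reveals that baseline.

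I therefore expect full-length HSET to give a ratio well above one, plausibly severalfold or considerably more, and tailless HSET to sit near one. The tailless value could be slightly lower if the mesh excludes it, or slightly higher from weak nonspecific association. With matched imaging settings and the detector offset subtracted, the comparison should show tail-dependent recruitment as planned.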